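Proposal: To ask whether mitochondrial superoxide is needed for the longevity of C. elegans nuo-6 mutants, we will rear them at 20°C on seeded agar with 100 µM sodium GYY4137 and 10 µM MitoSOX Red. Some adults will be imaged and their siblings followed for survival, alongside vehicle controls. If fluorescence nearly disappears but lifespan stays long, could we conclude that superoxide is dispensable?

Review: The agent meant to remove something is mixed with the agent meant to verify its removal. In such designs, any direct suppression of the detector passes for success, because both give a smaller number. People studying DNA packaging meet this when a polymer dims their dye even without DNA, exaggerating how well it shields the DNA.

In your case, a donor acting on MitoSOX would give dark, long-lived worms whose superoxide might be untouched. You could discard a correct hypothesis without ever having tested it.

That inference is unsafe, because GYY4137 can quench MitoSOX when they are plated together at these concentrations. The observation is only qualitative and has no established mechanism, but near-background fluorescence should be treated as suspected probe failure.

Please add a test without animals, comparing dye with and without donor on plates and in buffer with a superoxide source. Pilot a revised schedule in which worms grow without dye, are washed three times in M9, and stain briefly on donor-free 10 µM MitoSOX plates. Confirm any remaining decrease with a genetically encoded mitochondrial redox sensor.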